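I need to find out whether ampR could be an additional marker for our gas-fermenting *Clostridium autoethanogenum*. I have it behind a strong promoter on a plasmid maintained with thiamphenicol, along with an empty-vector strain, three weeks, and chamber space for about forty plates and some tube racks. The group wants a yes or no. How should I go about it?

A single answer is wanted about something that can be tested in several ways. One success would justify a yes, but one failure wouldn't justify a no, because protection can vary with the compound and the medium. If I picked only the obvious test, ampicillin agar, I might write off a serviceable gene.

In *Eubacterium limosum*, ampR fails exactly that test but works in broth, and on carbenicillin plates at roughly 15–25 µg/ml. With no known mechanism, I can only suspect something similar here.

I'll therefore include the related drug and liquid cultures from the outset. Ampicillin and carbenicillin each get 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. With both strains on each plate, that takes eighteen plates, plus matching tubes. The remainder can go to finer steps and to checking any window with fresh transformants against a no-DNA control. The group will get a separate answer for each drug in each medium.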